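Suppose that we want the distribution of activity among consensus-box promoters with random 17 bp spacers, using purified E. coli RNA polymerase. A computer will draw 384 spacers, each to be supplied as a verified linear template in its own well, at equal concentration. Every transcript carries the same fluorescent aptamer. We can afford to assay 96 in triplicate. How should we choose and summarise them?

Differences in template supply could mimic differences in strength, but the concentrations are equal. A subtler issue is that recovered sequences will speak for a larger population, which fails whenever recovery depends on sequence. In probe-based single-cell assays, for example, genes with fewer working probes look scarcer than they are. With cloned promoters, the strongest can disappear before colonies form, truncating the distribution.

That loss requires a promoter to be propagated in a living host. These templates are supplied individually and transcribed by purified enzyme, so even one that would kill a cell gets measured.

Choose 96 at random, measure initial transcription rates and average the replicates. Report the median and quartiles, with ordinary confidence intervals, as activity under these reaction conditions.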